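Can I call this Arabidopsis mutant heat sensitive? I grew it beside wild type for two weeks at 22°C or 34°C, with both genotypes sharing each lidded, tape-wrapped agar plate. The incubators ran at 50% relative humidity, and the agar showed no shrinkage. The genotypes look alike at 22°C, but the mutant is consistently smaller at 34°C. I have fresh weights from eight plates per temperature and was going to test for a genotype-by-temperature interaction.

The usual approach is to attribute a growth difference in the heat to temperature, and its weakness is that hotter air can also be much more drying. That matters for Arabidopsis kept in open pots for weeks above about 32°C. Those plants can stall at ordinary chamber humidity despite watering, so 80% relative humidity is the working minimum for judging them.

Your seedlings, however, grew inside wrapped plates over agar that stayed hydrated. The air around them was close to saturation regardless of the incubator's 50% reading. You have no reason to repeat this with a humidifier.

Go ahead with your test. Model log fresh weight using genotype, temperature and their interaction, with plate as a random effect because seedlings sharing a plate are not independent. Report the interaction with its confidence interval. If the mutant loses proportionally more growth than wild type, describe it as heat sensitive on agar at 34°C. As usual, confirm this in an independent run, and use a second allele or complementation to tie the phenotype to the gene.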